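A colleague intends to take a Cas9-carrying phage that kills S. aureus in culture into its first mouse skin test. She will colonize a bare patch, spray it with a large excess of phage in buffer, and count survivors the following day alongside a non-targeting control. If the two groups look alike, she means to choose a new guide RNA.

Her plan risks discarding a good guide. A phage of this kind can kill in broth yet cause no measurable decline when sprayed onto mouse skin in liquid, even at 500 particles per cell, while that dose swabbed on in hydrogel reduces counts. It isn't certain that every phage and gel share this advantage, but a failed spray would say little about her construct. She should swab both phages on in the same hydrogel at that ratio and compare them at 24 hours before changing the guide or the dose.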